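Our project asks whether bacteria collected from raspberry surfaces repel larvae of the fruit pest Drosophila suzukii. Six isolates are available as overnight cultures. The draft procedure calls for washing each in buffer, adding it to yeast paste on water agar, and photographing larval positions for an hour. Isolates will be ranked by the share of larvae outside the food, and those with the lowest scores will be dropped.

No isolate will be dropped on water agar results alone. The plate can determine whether bacteria are repellent at all. Erwinia carotovora Ecc15 drives Drosophila larvae away on nutrient agar but not on plain agar, probably because stationary-phase cells need more nourishment than yeast paste supplies. Whether this extends to our isolates and D. suzukii needs checking.

Each mixture will therefore be run on both LB agar and water agar, resting there for 30 minutes before larvae arrive. We will combine 100 µL of OD600 200 suspension with 0.5 g of yeast and use 100 µL per patch. At least 40 rinsed second instars per plate will be kept in darkness and scored through 2.5 hours, with later counts for slow responses. Three independent experiments will each include triplicate plates.

Ecc15 will be the positive control. Clean yeast, heat-killed cells and harmless E. coli at matched density will be negative controls on LB.

Rankings will use the fraction off food minus the clean yeast fraction on LB. If Ecc15 fails, we will troubleshoot before ranking. Negative findings will specify substrate, dose and duration, since nutrients do not make every bacterium repellent.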